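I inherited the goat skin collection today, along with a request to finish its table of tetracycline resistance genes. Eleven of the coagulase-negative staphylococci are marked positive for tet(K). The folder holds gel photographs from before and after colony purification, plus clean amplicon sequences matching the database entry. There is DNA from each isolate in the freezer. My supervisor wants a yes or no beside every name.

What in this folder ties the gene to these cells? Nothing does yet. Stray template can keep producing bands after five rounds of colony picking, and its sequence would look just as good. I need to know how much is there.

I'll run calibrated qPCRs and divide tet(K) copies by copies of the single-copy gene *tuf*. Around one or higher earns a yes. A thousandth or less gets entered as trace, although that boundary is only approximate. For anything between, I'll test separate colonies and look for the gene by genome sequencing.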